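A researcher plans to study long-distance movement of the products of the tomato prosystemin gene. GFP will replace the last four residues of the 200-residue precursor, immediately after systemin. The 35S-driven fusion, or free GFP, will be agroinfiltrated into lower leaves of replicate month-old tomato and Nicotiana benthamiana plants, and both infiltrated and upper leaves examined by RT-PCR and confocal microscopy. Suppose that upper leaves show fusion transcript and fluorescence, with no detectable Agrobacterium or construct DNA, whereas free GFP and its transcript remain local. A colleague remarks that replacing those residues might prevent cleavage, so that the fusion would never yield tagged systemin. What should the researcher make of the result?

GFP sits directly at systemin's C-terminal cleavage site, so processing could indeed change. That would matter for a claim about the mature peptide, but the evidence for movement does not depend on cleavage. Whether the protein is cut cannot explain fusion RNA appearing in upper leaves that lack detectable bacteria or construct DNA. Free GFP and its transcript stay local, which ties mobility to the prosystemin sequence.

The researcher should conclude that the fusion mRNA travels long distances and that its fluorescent product occurs in distant leaves, whether translated there or also transported. Fluorescence would not identify that product as mature systemin in any case, so the colleague's point leaves this conclusion intact.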